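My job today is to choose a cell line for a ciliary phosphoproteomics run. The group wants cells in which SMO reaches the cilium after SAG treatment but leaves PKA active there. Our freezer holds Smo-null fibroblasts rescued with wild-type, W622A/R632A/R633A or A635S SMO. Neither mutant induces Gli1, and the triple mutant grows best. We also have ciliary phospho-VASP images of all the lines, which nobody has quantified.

Those images record PKA phosphorylating a peptide inside cilia, while Gli1 reflects the whole pathway, so I must predict and measure each separately. The triple mutant can suppress the reporter despite failing at transcription, which would defeat our purpose. A635S, designed to turn the pseudosubstrate into a substrate, weakens suppression and is my provisional choice, though it may fall short of null levels. Because labs report mixed results, I will first compare background-corrected phospho-VASP/GFP in both mutants with our wild-type and null cells.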